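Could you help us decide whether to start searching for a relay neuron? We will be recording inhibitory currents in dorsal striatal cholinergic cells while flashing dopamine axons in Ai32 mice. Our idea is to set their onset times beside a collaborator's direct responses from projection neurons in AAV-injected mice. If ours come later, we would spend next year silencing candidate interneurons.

Before committing that year, record the direct projection neuron response in your own Ai32 slices under identical conditions. Dopamine axon inhibitory currents start later with Ai32 than with AAV, so your collaborator's benchmark could suggest a nonexistent relay. Reduced expression is the likely cause, though unconfirmed.

Compare per-cell mean onset and its standard deviation separately. Dorsal jitter is low with both routes and won't expose the offset. Matching your Ai32 reference with little jitter favours direct input without establishing it. Consider the silencing project if responses are later, more variable and more failure-prone than that reference, and vary light power first.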